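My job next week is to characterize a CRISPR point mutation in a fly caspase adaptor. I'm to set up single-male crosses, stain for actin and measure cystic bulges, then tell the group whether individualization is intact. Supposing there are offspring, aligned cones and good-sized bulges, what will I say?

Offspring come from whichever sperm work, and stains catch cysts midway through the job. All my readouts could pass with about half the cysts defective, although I can't know how often that happens.

So I need electron micrographs of mature cysts from mutants and matched controls, judged alike. I'll score individual membranes and cytoplasm clearance separately, as enclosed spermatids sometimes keep cytoplasm. Clearly more failure on either score means a defect. Until I have those images, I'll tell the group only that the males breed and their cones look normal.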